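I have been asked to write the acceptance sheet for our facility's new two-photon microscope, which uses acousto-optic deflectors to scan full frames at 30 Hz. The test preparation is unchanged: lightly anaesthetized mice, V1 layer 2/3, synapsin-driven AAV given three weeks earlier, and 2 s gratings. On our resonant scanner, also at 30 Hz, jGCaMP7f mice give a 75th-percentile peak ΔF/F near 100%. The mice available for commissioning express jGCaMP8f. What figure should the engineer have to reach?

If I write 100%, I could fail a perfectly good microscope. The deflectors can move quickly, but in this mode they still visit each cell only every 33 ms, so brief peaks slip between frames. Fast decay probably limits summation during a grating too.

All three jGCaMP8 variants beat jGCaMP7f on single spikes, but I need ratios for gratings at 30 Hz. Those are roughly 0.4 for 8f, 0.85 for 8m and 1.9 for 8s. My expected value is therefore 100% × 0.4, or about 40%.

I must keep the scoring fixed: five trials, the same cell inclusion, 0.7 times neuropil subtracted, a 0.7 s prestimulus baseline, and each cell's preferred-stimulus peak.

The ratio is approximate and gives me no tolerance. I will get that from healthy jGCaMP8f mice scored individually on the resonant scanner.

To see what sampling costs, I will record a narrow field near 120 Hz and compare it with every fourth frame, treating blanks identically because noise inflates maxima. I cannot promise that faster scanning will restore 100%.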